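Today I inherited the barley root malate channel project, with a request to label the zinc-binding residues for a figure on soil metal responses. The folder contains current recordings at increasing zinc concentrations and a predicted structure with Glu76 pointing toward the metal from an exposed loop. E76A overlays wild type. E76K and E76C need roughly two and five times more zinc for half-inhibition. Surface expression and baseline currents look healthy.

I can't label Glu76 as a ligand yet, because inhibition survives removal of its side chain. The other shifts tempt me, but lysine could act remotely and cysteine could create a contact. The loop may simply be modelled wrongly.

I'll inspect other conformations, mutate alternative candidates to alanine and titrate them beside wild type. Some sites tolerate a missing ligand, and labs report mixed outcomes, so I need to check this channel against zinc-bound structural evidence too. Meanwhile, my caption will say that Glu76 is unnecessary for inhibition and its contact is doubtful.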